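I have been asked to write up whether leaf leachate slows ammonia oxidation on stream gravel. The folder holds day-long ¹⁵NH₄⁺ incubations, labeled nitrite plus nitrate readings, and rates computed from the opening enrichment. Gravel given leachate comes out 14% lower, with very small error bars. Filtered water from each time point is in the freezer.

I cannot call this inhibition yet. Leachate could speed the release of unlabeled ammonium, thinning the tracer enough to explain 14% with oxidation unchanged. Small error bars and straight lines would not expose that shared bias.

I will have the frozen samples analyzed for ammonium's ¹⁵N fraction, then divide each jar's labeled product slope by its own time-averaged fraction. Only a decrease that remains counts. If those analyses prove impossible, I will label the rates apparent and say that dilution and inhibition cannot be told apart.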